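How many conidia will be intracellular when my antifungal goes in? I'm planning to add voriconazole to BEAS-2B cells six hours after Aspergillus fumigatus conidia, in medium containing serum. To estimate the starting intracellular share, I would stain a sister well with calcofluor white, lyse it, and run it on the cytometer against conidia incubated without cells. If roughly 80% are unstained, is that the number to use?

Don't use it. On BEAS-2B cells in serum, most conidia read as unstained while remaining extracellular, even when the cell-free control shares their medium and incubation time. At six hours, only a small minority of cell-associated conidia are inside, so your drug would mostly meet external ones.

Give the sister culture calcofluor-prelabeled conidia instead, and fix it when you would add the drug. Stain membranes for 30 minutes with 5 µg/mL fluorescent wheat germ agglutinin, then collect confocal z-stacks through the full cell thickness. Count conidia lying within the boundary in three dimensions, and express them as a percentage of cell-associated conidia, since washing loses many of those added.

Is that guaranteed to give the right answer? You can rely on full stacks to distinguish inside from outside without depending on why conidia stain weakly. What remains unsettled is whether prelabeling itself affects uptake. The flow overcount, by contrast, is known to occur in your exact system, so take your starting value from the images.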